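Enzyme cycling is used to measure traces of oxidised glutathione in a drop of blood. A protective reagent must first be extracted, but solvents such as chloroform depress the reading, probably by lingering in the sample and inhibiting the enzyme. Octanol, which hardly enters water, largely avoids this.

Digesting plasma proteins with Alcalase meets an obstacle already present in the starting material. Small dissolved substances restrain cleavage, so the protein seems harder to digest than it is until the plasma is dialysed. Whether introduced or native, bystanders in a sample can reduce what an enzyme delivers.

**Exercise**

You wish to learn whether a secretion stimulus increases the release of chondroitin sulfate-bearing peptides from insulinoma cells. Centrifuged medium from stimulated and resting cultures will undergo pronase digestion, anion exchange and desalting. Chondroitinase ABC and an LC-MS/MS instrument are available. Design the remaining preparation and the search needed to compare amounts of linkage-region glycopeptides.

**Solution**

The quantity measured is an enzyme's product, formed in an impure fraction, so any inhibitor will make the starting amount look smaller. The bystanders here are nucleic acids, which come from the cultures and are enriched with the glycosaminoglycans. They inhibit chondroitinase ABC, and an overnight digest can yield chiefly octasaccharide remnants. Counting only the expected hexasaccharides could conceal a real increase. Neither a solvent change nor simple dialysis addresses these large molecules, so degrade them first.

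Incubate each desalted fraction with benzonase (two hours, 37 °C) in 50 mM Tris-HCl, pH 8.0, containing 2 mM MgCl2 and 1 mM CaCl2. Follow with heat inactivation, ultrafiltration and finally chondroitinase. Search from 993.2809 Da upwards through four steps of 379.1115 Da, allowing 79.9568 Da per sulfate, and confirm that hexasaccharides dominate in both conditions before comparing their amounts.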